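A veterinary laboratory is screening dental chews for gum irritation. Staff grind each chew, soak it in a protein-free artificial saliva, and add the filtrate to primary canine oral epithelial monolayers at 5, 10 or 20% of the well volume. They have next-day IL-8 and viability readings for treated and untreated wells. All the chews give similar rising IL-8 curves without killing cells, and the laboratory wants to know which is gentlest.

Each increase in chew dose is also an increase in saliva. In human oral epithelial monolayers, protein-free saliva across this range can itself lift IL-8 as much as roughly 15-fold while sparing viability. That evidence is limited and may not carry over to dogs, but a shared vehicle could explain the similar curves.

Let untreated cells release a concentration C. Saliva at percentage p multiplies this by V(p), so a chew-free blank gives B = C × V(p). Chew material at dose d contributes a further factor P(d, p), giving T = C × V(p) × P(d, p).

Dividing treated by untreated leaves V × P, so even an inactive chew can produce a rising curve. Separating the factors requires a blank: V = B/C and P = T/B. Division cannot recover a response hidden because saliva has already driven secretion near its ceiling, so V must also be kept near 1. The procedure follows from this.

1. Set an acceptable range for V from the scatter among controls.
2. Measure blanks at 1, 2.5, 5, 10 and 20%, assaying supernatants neat, 1:5 and 1:25. Repeat for each recipe and marker, since V depends on both.
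3. If full-thickness tissue is available, favour it with saliva containing mucin and enzymes. Human 3D tissues appear to lack a consistent IL-8 rise, though other markers can move. Test 20–100% apically against buffer, including air-exposed tissues.
4. Select the model, recipe and highest percentage that together keep V in range. Failing that, extract in culture medium.
5. If a stronger extract is needed, measure its contents, because recovery may drop with loading.
6. Vary d while fixing p, and report P, V and absolute concentrations.
7. Check that a known inflammatory stimulus remains detectable in that vehicle, and repeat with cells from other dogs before ranking the chews.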